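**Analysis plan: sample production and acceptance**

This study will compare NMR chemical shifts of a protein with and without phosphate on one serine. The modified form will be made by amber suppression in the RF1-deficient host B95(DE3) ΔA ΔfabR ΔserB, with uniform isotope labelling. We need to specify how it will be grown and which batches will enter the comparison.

Most people would first label at high density and accept any batch rich in full-length protein. In this host, that approach yields abundant reporter protein that mostly lacks phosphate, so a real spectral difference could be missed. We will instead grow cells in complete labelled medium at 37°C, induce at an OD600 of about 0.8 and harvest about 4 hours later, which gives roughly 80–90% phosphorylation or better. Acceptance will depend on phosphorylated fraction. We expect nearly all the protein to run behind an unphosphorylated control on a Phos-tag gel, and will analyse batches that do.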